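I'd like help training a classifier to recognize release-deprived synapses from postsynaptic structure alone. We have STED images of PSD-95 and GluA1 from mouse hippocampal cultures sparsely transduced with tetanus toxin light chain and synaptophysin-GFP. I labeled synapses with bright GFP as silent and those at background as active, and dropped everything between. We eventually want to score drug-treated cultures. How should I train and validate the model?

Your labels arise from two processes with different sensitivities. GFP has to accumulate before you can see it, while the toxin works catalytically and can eliminate intact VAMP2 at much lower expression. Weakly transduced neurons can thus supply silent terminals at background fluorescence, which dropping intermediate values does not remove. Your model would be penalized for correctly calling them silent, and a test set labeled the same way would hide the error. Better labels will matter more than the choice of algorithm.

1. Transduce sister coverslips on one day with either your current virus or its reporter-only counterpart, at matching low density. Stain and image them together.
2. Take the silent class from clearly GFP-positive contacts in toxin cultures and the control class from clearly GFP-positive contacts in reporter-only cultures. Both classes then come from neurons the virus tends to infect. Require GFP-free postsynaptic somata and dendrites.
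3. Confirm the release block on parallel coverslips by depolarization-evoked FM loading.
4. Audit the old labels, since support for this problem is qualitative and limited to one culture system. Stain for bassoon and uncleaved VAMP2, and pick terminals without viewing VAMP2. Estimate the mislabeled fraction as f ≈ (q − b)/(s − b), where q, s and b are the VAMP2-negative fractions of GFP-negative terminals in toxin cultures, GFP-positive terminals there, and toxin-free terminals, respectively. Reuse the old active class only if f is small.
5. Train on the postsynaptic channels alone, holding out whole preparations for testing. Summarize scores per coverslip and compare groups within preparations.
6. Compare network activity between groups. The model could learn a culture-wide change, so good performance alone does not demonstrate a synapse-specific signature.

Some features may show no separation even with clean labels. Move on to the drug experiments only if performance holds in new preparations.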